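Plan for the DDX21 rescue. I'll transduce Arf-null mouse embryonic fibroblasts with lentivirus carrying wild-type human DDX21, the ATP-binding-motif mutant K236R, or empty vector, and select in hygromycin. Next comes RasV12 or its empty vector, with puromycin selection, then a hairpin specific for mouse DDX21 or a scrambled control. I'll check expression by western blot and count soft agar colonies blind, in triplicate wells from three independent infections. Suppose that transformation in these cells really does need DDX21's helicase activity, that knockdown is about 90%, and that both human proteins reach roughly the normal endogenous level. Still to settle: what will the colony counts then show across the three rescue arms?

I'll follow the protein from transcript to colony. The human transcripts should escape the mouse-specific hairpin, and they are expressed before knockdown, so rescued cells never pass through a period without DDX21. Both proteins reach normal levels, which removes instability as an explanation for any difference.

Next they must reach the nucleolus. Could K236R be left in the nucleoplasm, failing for a reason a western blot would miss? Targeting depends largely on localisation and RNA-binding regions outside the ATP-binding motif, and a conservative lysine-to-arginine change leaves those intact. Altered ATP cycling could shift its residence time, but near-complete exclusion seems unlikely. Since helicase activity is required by assumption, even a mislocalised mutant would give the same failure to rescue. Immunofluorescence would support the interpretation without changing my prediction.

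What gets left behind is about 10% of the mouse protein, along with any cells that escaped knockdown. Those could form some colonies, but that background is shared across arms and is unlikely to mask a 90% depletion. The mutant might interfere with the residual protein, pushing its count slightly lower.

With RasV12 and the DDX21 hairpin, I therefore expect wild-type human DDX21 to restore colonies to near the scrambled-control level, while empty vector gives few and K236R gives similarly few, or slightly fewer. With RasV12 and the scrambled hairpin, all three arms should form plenty of colonies. Without RasV12, all should form few or none.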